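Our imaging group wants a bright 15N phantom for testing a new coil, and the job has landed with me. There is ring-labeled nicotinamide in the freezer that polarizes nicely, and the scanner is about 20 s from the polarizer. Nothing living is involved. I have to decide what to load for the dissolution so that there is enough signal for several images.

Saline in D2O is tempting, but a neutral sample would depolarize in the weak field between the rooms, deuterated or not. What I need is regular water with NaOH, reading pH 12–13 after dissolution. The low pKa doesn't let me stop at mildly basic, as the signal lasts longer still near 13. I'll fill an alkali-resistant phantom directly, with no protective additive or magnet for the trip. Heavy water stays out, being liable to reduce T1 and polarization in base. Success varies by lab, so I'll check against a neutral fill first.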